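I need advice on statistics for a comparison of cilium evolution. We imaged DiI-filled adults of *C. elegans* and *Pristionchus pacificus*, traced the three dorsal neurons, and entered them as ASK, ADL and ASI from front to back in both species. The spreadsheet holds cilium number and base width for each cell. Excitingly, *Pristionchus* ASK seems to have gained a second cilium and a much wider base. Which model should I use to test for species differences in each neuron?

Correct the pairing of cells before fitting anything. Your "ASK" with two cilia and a wide base is probably ADF. In *P. pacificus*, DiI enters the putative ADF and misses ASI, so a similar-looking row most likely reads ADF, ASK, ADL. Your present table would mistake a change in dye uptake for a change in shape.

Return to the stacks and identify ADL from its axon, which stays out of the amphid commissure, joins the nerve ring laterally and splits into dorsal and ventral branches. Name the other cells forward from it. Confirm with DiO, which should fill only the rear member of the *Pristionchus* row. Cilium number cannot be your anchor, because it is the trait being compared.

Next, pair the middle *Pristionchus* cell with *C. elegans* ASK, and the rear one with ADL. Comparing ADF requires new *C. elegans* images with an ADF marker, and that homology is tentative because it rests largely on shape. ASI has no partner in these data.

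Finally, tabulate cilium counts and model base width by species, neuron and their interaction, with animal as a random effect.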